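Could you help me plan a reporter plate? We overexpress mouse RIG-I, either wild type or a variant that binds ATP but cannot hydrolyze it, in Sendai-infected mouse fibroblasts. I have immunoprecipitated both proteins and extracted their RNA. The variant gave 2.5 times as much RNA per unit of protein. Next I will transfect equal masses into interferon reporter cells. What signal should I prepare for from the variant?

Prepare for a signal near background, far below the 40% that dilution predicts. Without hydrolysis, RIG-I apparently stays stuck on abundant host RNA, which takes the place of viral RNA. That explanation is inferred from overexpression in human cells, so test it in your fibroblasts.

Put an irrelevant-protein pulldown and a wild-type dilution series on the plate. Subtract background, read the variant's relative activity per nanogram from the curve, and multiply by 2.5. A product well below one means stimulatory RNA was lost. If the variant matches background, report an upper bound.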